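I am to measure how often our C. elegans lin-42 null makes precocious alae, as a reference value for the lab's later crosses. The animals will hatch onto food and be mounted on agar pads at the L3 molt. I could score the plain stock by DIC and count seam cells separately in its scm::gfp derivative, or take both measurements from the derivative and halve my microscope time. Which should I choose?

The shortcut would have me call a value native when it comes from cells carrying a label. Labelling is itself a treatment, and can shift a process without visible harm. I remember that switching on a fluorescent label with arabinose can make Pseudomonas secrete less and spread less inside host cells, although nobody knows why.

Here the labelled seam cells are the ones that make alae. I could count a reassuring 16 per side and still hand everyone a reference value that is far too low, because integrated scm::gfp all but eliminates precocious alae in lin-42 nulls. The marked strain's penetrance simply isn't the plain stock's.

I'll take the first route, using the derivative only for cell counts. I'll plate over 400 unmarked eggs at low density, expecting three quarters to arrest early, stage the rest by vulval invagination, and classify about 100 as having absent, partial or complete alae.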